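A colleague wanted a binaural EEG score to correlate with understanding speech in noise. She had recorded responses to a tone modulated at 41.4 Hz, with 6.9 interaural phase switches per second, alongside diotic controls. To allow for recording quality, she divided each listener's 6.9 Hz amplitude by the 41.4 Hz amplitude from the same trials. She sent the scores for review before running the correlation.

The review questioned her denominator, which shares its frequency with the sixth harmonic of her numerator. Repeated switching tends to enlarge that peak, whereas isolated switches can suppress it, so dividing could distort the listeners' ranking.

She should take envelope amplitude from the diotic controls and assess quality from nonharmonic noise bins. The harmonic's role is unconfirmed, but peaks at 34.5 and 48.3 Hz comparable to the difference between conditions would support it. For further recordings, she should modulate at 82.8 Hz, where fading harmonics make the envelope response a safer quality reference.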